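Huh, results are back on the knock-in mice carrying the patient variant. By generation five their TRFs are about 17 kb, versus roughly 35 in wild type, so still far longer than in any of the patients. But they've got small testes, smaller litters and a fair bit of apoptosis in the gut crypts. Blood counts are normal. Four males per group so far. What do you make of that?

My best bet is that this is real, early telomere dysfunction, and their telomeres may already be as short as the patients'. Mouse subtelomeres have few restriction sites, so TRFs include roughly 10 to 15 kb of nontelomeric DNA (C57BL/6 with HinfI), against a few kb in humans. Your 17 kb could mean only 2 to 7 kb of repeats, and TRF barely detects the shortest ends, which trigger the damage response.

Small testes, reduced fertility and crypt apoptosis are the classic pattern in late-generation telomerase-deficient mice, and resting blood counts often stay normal in those animals despite reduced stem cell reserve.

The offset is approximate and may vary with strain and enzyme. Estimate yours by plotting mean TRF against total signal for equally loaded wild types and successive generations on one gel, then extrapolating to zero signal. Subtract it, and correct the patients' TRFs with a human offset before comparing.

I'd do metaphase Q-FISH on splenocytes or marrow next, scoring signal-free ends and fusions against age-matched wild types and early-generation knock-ins. Mix in patient metaphases, if available, to compare intensities directly. Add telomere FISH with 53BP1 staining on your existing gut sections. Excess signal-free ends and damage at telomeres would make a strong case. If you only have DNA, nanopore telomere sequencing measures repeat tracts directly, while TeSLA captures only the shorter ends.

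The main alternative is that the variant also impairs capping or replication regardless of length, particularly if it affects shelterin or RTEL1. Early generations help separate these: disease that worsens with each generation points to shortening, whereas early damage, fragile telomeres or fusions retaining strong telomere signal suggest a direct defect. If the telomeres look undamaged, consider inbreeding or a linked mutation, and test a backcrossed or independent line. Wild types bred in parallel for five generations are the best control.

Four males per group is encouraging but preliminary, especially if they are littermates. I'd aim for eight to ten per sex from several litters, with blinded crypt scoring, testis histology and sperm counts. Crossing each sex to wild type will show which contributes to the small litters. Before calling the marrow spared, try colony assays or competitive transplantation, and repeat the counts as they age.

Set up generation six and freeze sperm now, while keeping heterozygous breeders going, because fertility can collapse within another generation or two.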